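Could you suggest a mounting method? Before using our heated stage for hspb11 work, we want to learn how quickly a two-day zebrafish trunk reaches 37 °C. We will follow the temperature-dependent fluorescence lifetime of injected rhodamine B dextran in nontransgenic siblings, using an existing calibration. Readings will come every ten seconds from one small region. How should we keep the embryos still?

Uneven injection would be most people's first concern, but lifetime is largely independent of how much dilute dye is present.

Immobilizing an animal during a measurement does raise another question, because an observational aid can change the process observed. Some actin labels, for example, slow the fly cells whose migration they reveal. With the hspb11 reporter, tricaine during heating abolishes induction, probably because the response depends on increased muscle activity.

That failure requires a biological response between the heat and the signal, and yours has none. The dye responds physically to temperature, and so tiny an animal takes its temperature from its surroundings whether it twitches or not.

Use ordinary tricaine, about 640 μM, and mount the embryos on their sides in low-melting agarose. Leave the anesthetic in throughout warming, and read the time to 37 °C from your calibrated trace.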